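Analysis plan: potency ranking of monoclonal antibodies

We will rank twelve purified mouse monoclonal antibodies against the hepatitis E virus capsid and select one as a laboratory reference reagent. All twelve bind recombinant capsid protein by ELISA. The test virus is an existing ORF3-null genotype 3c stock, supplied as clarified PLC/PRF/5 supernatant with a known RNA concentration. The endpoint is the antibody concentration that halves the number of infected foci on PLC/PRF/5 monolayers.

The primary analysis will use detergent-stripped virus. PLC/PRF/5 cells release near wild-type amounts of quasi-enveloped particles even without ORF3, so untreated stock could make a potent antibody appear inactive.

We will add one volume of 10% (w/v) sodium deoxycholate to nine volumes of supernatant, incubate for 2 hours at 37°C, and retain the virus on a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes. Buffer exchanges will follow if identically processed medium harms the cells. Dosing will use the post-treatment focus titer, because RNA counts overstate the mutant's infectivity relative to wild type.

Ranking will begin only after known positive and negative sera have been tested against treated and mock-treated virus. Graded neutralization confined to treated virus will indicate shielding. An iodixanol density shift from about 1.17 to 1.24 g/mL will confirm stripping.

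We will pilot 100 focus-forming units with fourfold antibody dilutions for 1 hour at 37°C. The resulting 50% concentrations will describe anti-capsid activity and will not establish protection against circulating enveloped virus.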